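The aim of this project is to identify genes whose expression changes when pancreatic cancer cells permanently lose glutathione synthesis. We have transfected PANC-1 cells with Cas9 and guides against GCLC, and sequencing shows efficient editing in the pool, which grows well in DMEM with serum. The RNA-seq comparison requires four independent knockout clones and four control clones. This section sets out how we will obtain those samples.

The comparison depends on recovering true nulls. From sorting onward, all clones, including controls, will receive 3 mM freshly dissolved reduced glutathione plus 100 µM β-mercaptoethanol. Glutathione alone sustains a few days of growth but hardly any colonies. Ferroptosis protection would miss the main cause of death, which is apoptosis, and glutathione ethyl ester cannot be assumed to refill the pool. Because findings differ between laboratories, we will first verify colony formation in this medium at days 10 and 17. Only knockouts confirmed by sequencing and immunoblotting will proceed to RNA-seq.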